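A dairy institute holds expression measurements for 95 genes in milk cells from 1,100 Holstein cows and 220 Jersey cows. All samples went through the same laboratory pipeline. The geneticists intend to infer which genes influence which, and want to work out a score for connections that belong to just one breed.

An edge's frequency f across resampled fits reflects both its existence and detection power, which grows with herd size. Single graphs therefore make weak shared edges look Holstein-specific.

Now write score = f(target breed) − f(other breed).

With Holsteins as target, downsampling them erodes the first term, usually losing more signal than bias. Hence use f(Holstein, bootstrap 1,100) − f(Jersey, bootstrap 220).

With Jerseys as target, downsampling Holsteins affects only the second term, tending to lower it. Hence use f(Jersey, bootstrap 220) − f(Holstein, 220 without replacement). This heuristic ordinarily equals or improves AUROC.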